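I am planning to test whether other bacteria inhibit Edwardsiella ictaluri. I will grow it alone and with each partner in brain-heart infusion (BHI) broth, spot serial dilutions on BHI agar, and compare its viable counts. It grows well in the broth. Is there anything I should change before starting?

A quick comparison could miss real inhibition. On plain BHI agar, E. ictaluri may form uncountable patches, probably because of peroxide, and a catalase-positive partner could rescue it while the controls read low.

Pour every counting plate with 100 U/mL bovine liver catalase, added fresh and filter-sterilized once the agar reaches 45–50 °C. This brings back separate colonies. Supplement any selective agar likewise, and check it against nonselective catalase plates. Because the evidence covers only one strain, first spot yours on supplemented and plain agar side by side.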